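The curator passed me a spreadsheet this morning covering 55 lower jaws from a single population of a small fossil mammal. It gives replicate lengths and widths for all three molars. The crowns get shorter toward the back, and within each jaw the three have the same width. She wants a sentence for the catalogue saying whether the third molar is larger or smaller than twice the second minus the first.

I'll calculate D = (M3 − 2M2 + M1)/M1 from each jaw's lengths and bootstrap a 95% interval for the mean. An interval above zero means larger than predicted, one below means smaller, and one spanning zero means no clear departure. I would need a separate verdict for area if width changed along the row, since that can reverse the sign. Here each jaw has one width, which cancels from the fraction, so length × width gives exactly the same D. One analysis will do for her sentence.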